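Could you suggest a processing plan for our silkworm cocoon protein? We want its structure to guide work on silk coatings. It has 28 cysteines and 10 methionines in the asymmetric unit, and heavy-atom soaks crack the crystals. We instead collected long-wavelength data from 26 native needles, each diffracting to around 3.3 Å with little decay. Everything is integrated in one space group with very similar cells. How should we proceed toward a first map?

Most people would run AIMLESS, discard the needles showing no anomalous correlation, and grow more. That can waste a solvable experiment. Sulfur changes Friedel amplitudes by only about one part in a hundred, and leftover scaling error can conceal this however many observations you average. Individual needles will often score zero or slightly below even when they are useful.

Make the merging program your first decision. Put all 26 consistently indexed, unmerged files through phenix.scale_and_merge without combining Friedel mates. Its local scaling and anomalous weighting can make the difference between finding almost no sites and finding most. If file sizes differ greatly, set minimum_datafile_fraction below the ratio of your smallest to largest observation count.

You can group cells with BLEND, but merge those groups in Phenix, since BLEND's synthesis mode calls AIMLESS. Prefer the whole collection unless phenix.anomalous_signal and SHELXC clearly favor a subset. Search with SHELXD to the resolution where d″/σ is about 1.3–1.4, then confirm by density modification. This approach has had limited testing, so try a second merging program alongside it.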